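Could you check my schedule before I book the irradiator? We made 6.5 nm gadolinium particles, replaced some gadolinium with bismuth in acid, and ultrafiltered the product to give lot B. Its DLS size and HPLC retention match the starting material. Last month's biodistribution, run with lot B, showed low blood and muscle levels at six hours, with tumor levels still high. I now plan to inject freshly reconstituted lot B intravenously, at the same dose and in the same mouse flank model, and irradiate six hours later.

Keep your six-hour interval. Trouble arises when a reprocessed particle inherits its parent's timing: near the renal filtration threshold, a 1–2 nm shift can escape DLS and HPLC yet prolong circulation. That situation calls for Taylor dispersion sizing and a new time course.

Your time course, however, came from lot B itself, after all the processing, at the dose and in the model you will treat. It already shows cleared blood and a loaded tumor. Book the irradiator, stagger injections so that each mouse waits six hours, and include your usual controls.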